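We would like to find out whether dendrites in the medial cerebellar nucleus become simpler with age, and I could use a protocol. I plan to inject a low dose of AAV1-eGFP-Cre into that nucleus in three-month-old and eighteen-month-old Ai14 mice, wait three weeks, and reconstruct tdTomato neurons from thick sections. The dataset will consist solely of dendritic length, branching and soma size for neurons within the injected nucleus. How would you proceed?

Use a standard reconstruction workflow, and concentrate on getting well-separated, complete cells. This injection does tend to infect some parabrachial neurons even when it appears contained, which creates trouble for anyone interpreting reuniens or amygdala labeling as cerebellar output. Your measurements concern only the shapes of neurons inside the medial nucleus, so labeled parabrachial cells and their distant targets cannot change the result.

1. Adjust the viral dilution until individual dendritic trees can be followed. This matters most, because overlapping trees invite you to assign branches to the wrong cell. Use the same dose and survival time at both ages.

2. Fix and process young and old brains together, with the same cutting plane and section thickness, so that handling does not create an apparent age difference.

3. Define the medial nucleus with a counterstain and an atlas, and accept only neurons whose cell bodies fall inside it.

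4. Code the slides and select cells by a rule fixed beforehand. Sample matching parts of the nucleus in both groups, and avoid simply choosing the brightest neurons.

5. Collect confocal stacks that resolve thin branches. Older tissue contains autofluorescent lipofuscin, so check doubtful specks in another channel.

6. Trace each neuron in three dimensions and flag dendrites cut at a section surface. Apply one completeness rule throughout and record exclusions, since large trees are more often truncated.

7. Measure soma size, total dendritic length and branch points. Count dendritic crossings of concentric spheres around the soma to show where any branching is lost.

8. Compare ages using an average for each mouse, or a model that nests cells within mice. Neurons from one animal are not independent replicates.

Proceed with your planned virus, and keep every animal that provides well-filled neurons in the medial nucleus, regardless of parabrachial labeling.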